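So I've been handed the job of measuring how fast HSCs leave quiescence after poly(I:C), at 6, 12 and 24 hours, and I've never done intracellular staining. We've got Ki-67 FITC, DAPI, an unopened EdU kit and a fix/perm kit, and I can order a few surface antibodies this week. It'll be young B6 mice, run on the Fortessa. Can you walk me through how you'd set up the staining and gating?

I'd use Ki-67 and DAPI, which separate G0 from G1 and so catch cells leaving quiescence before EdU would. Give 5 mg/kg poly(I:C) intraperitoneally to four or five mice per time point, plus PBS controls, staggering injections so you harvest together.

Order a biotin lineage cocktail with streptavidin APC-Cy7, c-Kit APC, CD150 PE-Cy7, CD48 PerCP-Cy5.5 and Sca-1 BV785, checking these against your Fortessa's filters. Poly(I:C) strongly induces Sca-1, pulling progenitors into the LSK gate, so don't depend on it. If you add EPCR PE, compare it with controls at each time point but keep it out of the HSC gate. It falls within hours of LPS and may after poly(I:C), so requiring it could discard the responding cells.

Crush the femurs and tibias in cold PBS with 2% serum, lyse red cells, and surface stain ten million cells for 30 minutes on ice, followed by a wash and 15 minutes with streptavidin. Wash, fix for 20 to 30 minutes, and wash twice in perm buffer. Cytofix/Cytoperm and Foxp3-type kits both work. Stain Ki-67 in perm buffer for an hour or overnight at 4°C, wash, and add DAPI at about 2 µg/mL for 20 minutes before running. Fixed cells pellet loosely, so spin at 600 to 800 g. DAPI won't report viability here, so add a fixable dye before fixation if you have one.

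Acquire slowly with DAPI on a linear scale, aiming for at least 500 HSCs. Gate singlets on DAPI area versus width, exclude sub-G1 events, then take lineage-negative, c-Kit⁺, CD150⁺ CD48⁻ cells. G0 is Ki-67 negative with 2N DNA, G1 is positive with 2N, and S/G2/M is positive with more than 2N. Set the boundary using a tube lacking only Ki-67, with cycling myeloid progenitors as your positive control. Expect roughly 70 to 90% G0 in controls, little change at 6 hours and a clear drop by 24.

Practice on one spare mouse first to titrate Ki-67 and prepare fixed compensation controls. Save the EdU for confirming S-phase entry, giving about 1 mg two hours before harvest and adding PE dyes after the click reaction, which damages them.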